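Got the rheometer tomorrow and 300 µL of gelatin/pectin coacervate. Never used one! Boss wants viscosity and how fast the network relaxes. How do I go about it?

Run a frequency sweep for the relaxation time, then a slow steady shear test for viscosity, all on one loading. Ask for a 20 or 25 mm cone of 1° to 2°, which takes roughly 40 to 150 µL, or a 20 mm parallel plate at a 0.3 mm gap, which takes about 100 µL. Have a regular user show you the air supply, calibration and gap zeroing, and practise loading with glycerol.

Agree on the temperature with your boss first, because gelatin sets below about 30 °C. I'd use 40 °C for the liquid coacervate. Warm the sample, spin out bubbles, remove any supernatant and load with a cut pipette tip onto the preheated plate. Lower the geometry slowly, trim the edge, fit the solvent trap and wait five to ten minutes. A ring of light mineral oil also prevents drying.

Start with an amplitude sweep at 10 rad/s from 0.1 to 10% strain. Pick a strain where G′ (elastic) and G″ (viscous) are both flat, often 1 to 5%, and sweep from 100 to 0.1 rad/s. Repeat one point to check for drift. Run steady shear last, from 0.1 to 100 s⁻¹, and report the viscosity plateau at low rates.

One divided by the frequency where G′ and G″ cross is the crossover time, so 20 rad/s means 0.05 s. The network can relax much more slowly than this if faster chain motion also contributes. Ask the regular user to help fit both curves together to two Maxwell modes (each a viscosity and a relaxation time), or one if that suffices, and report the slower time. If neither fits, there may be no single time, so show the curves and any crossover time.

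If G″ stays above G′ throughout, still try the fit, which needs clean G′ data but no crossing. If G′ stays on top, the sample is behaving as a gel, so report the moduli and try a step-strain relaxation test for slower times. Discard points near the minimum torque, and distrust sudden upturns at high frequency, which usually come from inertia.

Keep the remaining sample capped for a second loading. If your boss also wants room-temperature data, cool that one down and let the moduli settle before sweeping.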